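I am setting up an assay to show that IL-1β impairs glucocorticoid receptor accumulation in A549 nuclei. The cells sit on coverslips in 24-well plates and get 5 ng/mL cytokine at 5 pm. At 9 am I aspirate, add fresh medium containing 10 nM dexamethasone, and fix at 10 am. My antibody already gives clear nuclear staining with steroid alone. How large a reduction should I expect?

As written, expect little or none. Your 9 am medium change removes IL-1β, and inhibition appears to require both overnight exposure and cytokine during the steroid hour.

Put 5 ng/mL IL-1β into the dexamethasone medium too. Run four steroid-treated groups with identical medium changes: cytokine never, overnight only, during the challenge only, and throughout. Calculate 100 × each group's nuclear intensity / steroid-only intensity. Expect roughly 70% with cytokine throughout and near 100% otherwise. These estimates rest on limited evidence, so a small decrease after washout remains possible.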